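Skimming a breast tumour profile, I would have called helper T cells bearing CD25 and CD127 conventional, as they mostly are in blood. In tumours they can resemble regulatory cells, possibly because they are converting. The blood rule then inflates the clones apparently shared between the two lineages.

My general note is that a label is exclusive only among the populations someone has examined.

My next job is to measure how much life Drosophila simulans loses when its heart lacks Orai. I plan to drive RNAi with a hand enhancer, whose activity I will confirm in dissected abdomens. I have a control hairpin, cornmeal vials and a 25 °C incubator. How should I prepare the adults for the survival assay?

I would be calling an enhancer cardiac after looking at one body region. Anything else it selects would have its effects booked to the intended target. The enhancer is my blood rule, and the overlooked population could be the wing hearts, small thoracic pumps that express hand in melanogaster.

In that species, Orai knockdown with 4xhand-GAL4 damages wings, probably through those pumps, and inflates the lifespan deficit about 2.5-fold. The flies probably get stuck. For simulans I can only suspect an overestimate. And while T cells can be reclassified during analysis, I cannot reclassify a death, so I must act beforehand.

I will look for enhancer activity in the thorax and record wing damage by genotype. On eclosion day I will cut both wings near the hinge from knockdowns and controls alike, keeping winged groups alongside. A smaller deficit after clipping would indicate a wing contribution. I will then cross-check with an equivalent of tinC-GAL4, which spares melanogaster wings, after confirming that it does so here.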